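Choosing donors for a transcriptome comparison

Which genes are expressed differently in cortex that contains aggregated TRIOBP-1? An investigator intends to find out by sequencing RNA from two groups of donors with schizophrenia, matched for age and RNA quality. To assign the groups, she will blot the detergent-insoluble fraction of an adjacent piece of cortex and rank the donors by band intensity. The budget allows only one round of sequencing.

The gene list can be no better than the group assignments, and these depend on how the pellet is washed. For the actin-binding protein TRIOBP-1, mild and stringent preparations disagree in at least some human cortex. Patients have approximately half the control signal in mild pellets, but are much likelier to show a band in stringent ones. Ranking mild pellets could thus put donors in the wrong groups. Even 1% NP-40, 0.2% sarkosyl and 1.5 M NaCl amount to mild washing. In rodent brain, mild pellets retain actin, whereas the following procedure removes detectable actin and keeps aggregated DISC1.

Keep samples at 0–4 °C and buffer all extractions and washes with 50 mM HEPES pH 7.5. Homogenise to 10% (w/v) in 250 mM sucrose, 5 mM MgCl2, 100 mM potassium acetate, 2 mM PMSF and protease inhibitors. Reserve an aliquot, bring the rest to 0.5% Triton X-100, and centrifuge for 20 minutes at 20,000 × g. Resuspend in the same Triton buffer and centrifuge again. All subsequent spins take 45 minutes at 130,000 × g.

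Give two washes in 1.6 M sucrose, 100 mM potassium acetate, 1 mM PMSF and 0.5% Triton. Next, rotate for 16 hours in 1 M NaCl, 20 mM MgCl2, 30 mM CaCl2, protease inhibitors and 40 units/mL DNase I. Collect the pellet and wash it once without DNase, then twice in 0.5% sarkosyl. Dissolve it in 10 mM Tris, 0.5 M triethylammonium bicarbonate, 8 M urea and 1% SDS, and blot it beside the reserved aliquot.

Begin with pilot tissue, which must lose actin and retain a known aggregate. Harsher washes are worth trying for residual actin, and gentler ones for lost aggregate. Failing both, classify donors by imaging.

Score the donor bands blind, labelling blank lanes "undetected" because some aggregates wash out. Then sequence the stringent-positive donors against matched donors with no detectable band.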